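Impaired cells may stop displaying the feature by which we recognise them, so a search for that feature overlooks the cells most affected.

Immunologists count antigen-specific T cells with tetramers, probes that grip their receptors. In tumours, these can find fewer cells than a test of cytokine production does, probably because impaired cells have sparse or weakly binding receptors. The same probe can perform well in blood. A label's success in one population therefore doesn't validate it in another.

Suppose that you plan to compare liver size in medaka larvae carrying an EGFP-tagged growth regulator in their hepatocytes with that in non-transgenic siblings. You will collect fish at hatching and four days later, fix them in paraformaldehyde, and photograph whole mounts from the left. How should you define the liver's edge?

The transgene may alter the cells being labelled. Consider what that means for Cy3-streptavidin, an obvious stain to borrow from zebrafish work.

| T cell count | Liver measurement |
|---|---|
| Tetramer | Streptavidin |
| Surface receptor | Endogenous biotin |
| Impaired tumour T cells | Transgenic hepatocytes |
| Blood T cells | Sibling hepatocytes |
| Too few cells | Too little area |

In zebrafish overexpressing UHRF1, liver staining vanishes between days 5 and 7 in transgenics alone, probably through lost hepatocyte function, while EGFP persists. For medaka, such false shrinkage is only a suspicion, and the timing is unknown.

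To settle it, stain both groups together, confirm that sibling livers label, and look for green liver lacking Cy3 at each age. If whole livers always stain, use streptavidin throughout. Otherwise, find an age when transgenics show both labels and compare independent tracings. Disagreement calls for sections or an independent reporter in both groups. Agreement supports tracing transgenics by EGFP and siblings by streptavidin, with anatomical checks on some older fish.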